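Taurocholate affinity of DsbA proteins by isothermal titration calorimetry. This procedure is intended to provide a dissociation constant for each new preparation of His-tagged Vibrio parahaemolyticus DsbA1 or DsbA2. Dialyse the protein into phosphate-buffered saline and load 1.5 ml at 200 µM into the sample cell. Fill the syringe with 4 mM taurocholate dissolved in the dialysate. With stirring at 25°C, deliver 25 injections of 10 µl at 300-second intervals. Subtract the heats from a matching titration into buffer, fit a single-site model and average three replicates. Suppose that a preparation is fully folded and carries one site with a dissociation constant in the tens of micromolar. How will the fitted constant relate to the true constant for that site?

Let's follow a protein molecule through the run. It leaves dialysis for the same buffer, then spends about two hours being stirred at 25°C, which is mild treatment for a folded DsbA. Every five minutes, taurocholate rises by roughly 25 µM, leaving ample time for a small ligand to equilibrate.

Does our protein ever meet a detergent solution that could coat or unfold it? Taurocholate aggregates at several millimolar and above, so the syringe may hold a few small micelles. These disperse quickly on injection, and the buffer titration accounts for most of that heat. The cell reaches only about 0.6 mM in total. Weak sticking by monomers is possible, but to distort the fit it would have to produce substantial heat while the real site is filling. Free ligand is then only tens to a few hundred micromolar, so millimolar surface contacts should add little beyond a small background.

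Does the site fill? We deliver 1 µmol of ligand to 0.3 µmol of protein, about a threefold excess. For a 40 µM constant, the protein concentration is five times the constant and final occupancy is roughly 90%, giving us a curve we can fit.

The fitted constant should therefore be close to the true one, within ordinary fitting error, with a stoichiometry near one.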